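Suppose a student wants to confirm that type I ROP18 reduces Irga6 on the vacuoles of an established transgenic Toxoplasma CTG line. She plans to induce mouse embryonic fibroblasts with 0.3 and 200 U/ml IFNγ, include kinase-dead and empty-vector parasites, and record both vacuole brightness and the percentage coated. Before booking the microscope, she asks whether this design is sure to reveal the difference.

Consider how each number arises. IFNγ induces Irga6, some of which gathers on a vacuole and gives a signal I above background. An observer calls that vacuole positive when I exceeds a threshold t.

If the kinase leaves a fraction f of the signal, intensity falls by (1 − f)I. A positive call changes only if fI drops to t or below. Thus a vacuole starting at 8t could lose three quarters of its signal, end at 2t and still be positive. It follows that brightness must be measured along with the percentage.

The decisive point is that f depends on induction. With ROP18 in CTG-infected fibroblasts, it is indistinguishable from 1 at 200 U/ml, falls detectably only under about 3 U/ml and is smallest at 0.3 U/ml.

So she should expect success, provided her control coats are bright enough to quantify, because the effect is established in exactly this system. She should book the microscope, measure around 40 vacuoles per condition and make 0.3 U/ml her main comparison, raising it only if the controls are too faint.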